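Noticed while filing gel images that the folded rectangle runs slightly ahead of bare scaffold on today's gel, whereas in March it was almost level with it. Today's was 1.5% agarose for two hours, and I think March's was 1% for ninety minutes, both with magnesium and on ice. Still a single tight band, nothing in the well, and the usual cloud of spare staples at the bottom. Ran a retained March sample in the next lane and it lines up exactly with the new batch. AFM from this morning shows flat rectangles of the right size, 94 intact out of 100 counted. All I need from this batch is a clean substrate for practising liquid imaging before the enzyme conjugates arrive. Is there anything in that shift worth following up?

No, there is nothing to follow up. The retained March sample lines up with the new batch on the same gel, so the shift comes from the gel conditions. Folded origami and bare scaffold respond differently to agarose percentage, and a longer run makes small gaps easier to see. With a tight band and 94% intact rectangles, this batch is ready for practice.

For liquid imaging, I would start as follows:

- Deposit 5 to 10 µL at about 1 to 2 nM on freshly cleaved mica, in your folding buffer with roughly 12.5 mM magnesium. Wait two to five minutes, then add filtered imaging buffer without letting the surface dry.
- Rinse gently with the same buffer if spare staples clutter the background. You can usually skip purification for practice.
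- Use a soft, sharp probe intended for liquid, around 0.1 to 0.7 N/m, in tapping or peak force mode. Wet it first, check for bubbles, and allow 15 to 20 minutes for drift to settle before realigning the laser.
- Begin with a 2 µm scan at 1 to 2 lines per second, then zoom to about 500 nm. Use the lowest force that tracks, around 100 pN in peak force mode, and expect heights near 2 nm.
- If rectangles slide or vanish, lower the force first, then add 1 to 5 mM nickel chloride to hold them down. If every rectangle looks doubled in the same direction, change the tip.

A useful exercise is to scan one area repeatedly, then zoom out and look for damage. Settings that leave bare rectangles untouched are a good starting point for the conjugates, which are more easily dislodged. Try to get comfortable without nickel too, since it can affect some enzymes.

Keep the stock at 4 °C in a low-binding tube, and note the agarose percentage and run time with today's image so the difference makes sense later.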